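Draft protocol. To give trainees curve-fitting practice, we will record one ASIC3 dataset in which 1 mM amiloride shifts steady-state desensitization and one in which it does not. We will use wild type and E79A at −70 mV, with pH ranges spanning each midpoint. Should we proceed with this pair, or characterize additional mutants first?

Comments. A mutation that erases a response may break more than its target, which misleads when the loss is credited to one function. E79A may disrupt gating rather than binding, so locating amiloride's action requires testing each effect across voltage. The shift nearly vanishes at positive voltage, probably through relief of pore block, while other gating effects persist.

This exercise, however, attributes nothing to binding. It needs only an absent shift, which E79A provides whatever the reason. Proceed with the pair.

1. From pH 8 for wild type, or about pH 9 for E79A, condition for 20 seconds with or without amiloride.
2. Test at pH 6 without drug.
3. Have trainees fit normalized currents with free slopes and report each construct's shift.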